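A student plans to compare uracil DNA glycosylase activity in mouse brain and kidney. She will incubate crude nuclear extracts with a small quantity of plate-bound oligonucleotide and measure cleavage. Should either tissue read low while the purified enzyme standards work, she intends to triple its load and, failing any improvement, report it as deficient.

1. Would that establish deficiency?

No. Active HepG2 extract blocks this reaction, more strongly at higher loads, while standards work. Mouse extracts might too. My own view is that other proteins hide the lesion.

2. What should she run first?

She should test loads from below 0.5 µg upward, with and without 1 µg/ml herring sperm DNA, beside standards and lesion-free controls.

3. What decides her protocol?

If the addition boosts lesion-specific cleavage and leaves standards unchanged, she should include it throughout and compare tissues where activity is proportional to load.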